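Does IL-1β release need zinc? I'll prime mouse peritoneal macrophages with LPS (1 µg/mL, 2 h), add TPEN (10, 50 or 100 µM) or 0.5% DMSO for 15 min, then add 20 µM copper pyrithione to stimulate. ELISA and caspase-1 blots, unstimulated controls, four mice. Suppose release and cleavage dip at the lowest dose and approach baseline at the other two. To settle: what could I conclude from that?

The obvious reading is that TPEN enters the cells and removes zinc needed for caspase-1 activation, so less IL-1β is matured and released. The effect is dose dependent, and the blot and ELISA agree.

But TPEN also binds other transition metals, and my stimulus is a copper complex. TPEN holds Cu(II) roughly five orders of magnitude more tightly than zinc, and I should expect it to take copper from pyrithione. Is there enough to matter? Binding is one to one, and the TPEN is still present when I add 20 µM copper. At 10 µM it could capture up to half, while at 50 or 100 µM it could capture all of it. That predicts a dip at the lowest dose and near-baseline values at the other two, exactly my pattern, even if zinc plays no part.

My controls don't separate these explanations. The DMSO and unstimulated wells only define the full response and the baseline, and four mice would reproduce either effect. Cleavage and release would also fall together if the stimulus had simply been neutralized.

I should repeat the series with a metal-free trigger such as ATP or nigericin, checking viability and pro-IL-1β levels. If TPEN still inhibits, I can wash it out and test whether restoring zinc restores release. Zinc add-back in the present design would be hard to interpret, because copper can displace zinc from TPEN.

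As designed, I could conclude only that TPEN blocks the response to copper pyrithione. Removal of the stimulating copper is enough to explain that, so whether release needs zinc remains unanswered.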